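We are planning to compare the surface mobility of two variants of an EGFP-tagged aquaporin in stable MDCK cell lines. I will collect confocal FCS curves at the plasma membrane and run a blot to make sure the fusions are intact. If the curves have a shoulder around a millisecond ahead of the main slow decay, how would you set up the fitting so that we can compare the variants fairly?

Standard practice absorbs that shoulder into a blinking exponential, which risks mistaking motion for photophysics. With EGFP-tagged β2-adrenergic receptor transiently expressed in CHO-K1 or HEK293T cells, the millisecond decay is intracellular diffusion, despite blots showing no free EGFP. That assignment is unproven for your aquaporin lines, but the same model is the place to start.

Add a 2D membrane term, (1 − f)/(1 + τ/τslow), to a 3D term, f/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))]. Here f is the fast amplitude fraction and s is your calibrated focal aspect ratio. Multiply by [1 − T + T·exp(−τ/τT)]/N and allow an offset, where T is the dark fraction, τT is around 5 µs and N is the apparent particle number. Look for flat weighted residuals rather than a high R².

For a few cells per variant, widen the pinhole from 50 to 100 µm under unchanged excitation, then move the focus into the cytoplasm. Choose blinking only if widening lengthens τslow while τfast stays put. If widening lengthens τfast and refocusing raises f, assign the shoulder to fast intracellular diffusion and compare your variants using τslow.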